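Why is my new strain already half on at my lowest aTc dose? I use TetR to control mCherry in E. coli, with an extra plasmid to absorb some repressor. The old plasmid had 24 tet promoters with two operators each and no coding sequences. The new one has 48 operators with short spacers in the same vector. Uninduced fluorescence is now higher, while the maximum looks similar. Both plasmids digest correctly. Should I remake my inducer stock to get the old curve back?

An inducer stock cannot explain extra fluorescence in wells that received none. The likely cause is that your 48 operators now capture more TetR. Operators standing alone between spacers compete better than the same number embedded in promoters, giving more leak, less fold induction and an earlier response.

Polymerase can initiate at a promoter without a coding sequence and might interfere with TetR there. Treat that as a hypothesis, since spacing also differs.

To recover your curve, use fewer sites. You will have to find the number experimentally, so try 6, 12 and 24 alongside both existing plasmids and the empty vector. Extend the aTc dilutions downward until you see the lower plateau.

Fit f(I) = αk + kIⁿ/(Kⁿ + Iⁿ), with I the dose, αk the leak, k the amplitude, K the midpoint and n the steepness. Pick the array whose K and leak best match the original. Dividing 48 by its operator count estimates the relative potency of bare sites in your strain.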